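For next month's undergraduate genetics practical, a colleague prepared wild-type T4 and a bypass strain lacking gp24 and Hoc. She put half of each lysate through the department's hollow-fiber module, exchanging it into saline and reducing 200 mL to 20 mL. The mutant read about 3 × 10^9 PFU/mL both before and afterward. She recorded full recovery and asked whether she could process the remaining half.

She should hold it back. Recovery is final titer times final volume divided by starting titer times starting volume, which here is only 10%. Despite Hoc's normally minor role in stability, T4 missing both Hoc and gp24 can lose infectivity during pumped filtration, although these counts alone do not prove the cause. She should exchange the remainder by gravity size exclusion on Sepharose 4B, in portions, collecting the void peak. Student plaque assays need little phage. Further pumping should await repeated pilots tracking total PFU against wild-type and unpumped controls.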